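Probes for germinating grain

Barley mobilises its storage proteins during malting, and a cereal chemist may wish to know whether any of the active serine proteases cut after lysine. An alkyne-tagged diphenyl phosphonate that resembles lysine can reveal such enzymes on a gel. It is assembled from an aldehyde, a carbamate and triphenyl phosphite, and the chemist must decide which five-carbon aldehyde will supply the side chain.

Choose 5-azidopentanal, and convert its azide into the amine after condensation. Boc protection fails here because the singly protected aldehyde cyclises and the doubly protected one yields no more than 5%. The azide should give about 60–70%, though examples are few, so check on a small batch. Condense for 16 hours at room temperature with catalytic copper(II) triflate in dichloromethane, reconsidering both if the phosphite changes. Then reduce for about 72 hours with polymer-supported triphenylphosphine in THF, adding water for hydrolysis. Small azides can explode and must be shielded and never distilled.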